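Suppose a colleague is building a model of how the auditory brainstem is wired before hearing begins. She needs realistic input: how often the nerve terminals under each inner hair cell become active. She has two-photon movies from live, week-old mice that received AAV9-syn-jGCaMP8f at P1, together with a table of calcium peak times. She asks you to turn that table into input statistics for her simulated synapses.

Her model will inherit every event those movies missed, so we start with the labelling. A terminal is tiny. If it holds little indicator, it supplies few photons, and modest transients sink into noise. With neonatal virus, she could be counting only a tenth of what a transgenic would reveal. A newer sensor cannot help much when too little is present, and dividing by labelled terminals restores nothing.

So I would ask her to collect the input from Snap25-GCaMP6s pups, or from NeuroD1-Cre pups carrying Cre-dependent GCaMP6f, at P4–P9.

First, open the apical bone and leave the membranes sealing the duct intact. Tearing them makes supporting-cell waves larger and longer, and those waves synchronise hair cells.

Second, film each field for five minutes or more. Include both the busier pillar side and the quieter modiolar side.

Third, replace frames blurred by breathing so that timing survives, correct sideways drift, and interpolate the traces over the gaps.

Fourth, find terminals in the mean image with a top-hat filter and Voronoi-Otsu labelling. Give each to its nearest hair cell, letting trace correlation settle doubtful cases.

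Fifth, compute (F − F0)/F0, with F0 as baseline fluorescence. Keep peaks above twice the trace's standard deviation and wider than 200 ms at half maximum.

Finally, divide counts by duration. For hair cell rates, first pool the cell's terminals and merge peaks within one second. Expect roughly four visible terminals and one or two events a minute per cell. If she gets far fewer events, she should plot rate against brightness and noise.

Weak expression is the likely explanation, but the evidence is thin and does not separate sensor, delivery and mouse line. Her new recordings will let her check the gap herself. Remember too that transgenics can miss events, and that her model must never treat a transient as one spike.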